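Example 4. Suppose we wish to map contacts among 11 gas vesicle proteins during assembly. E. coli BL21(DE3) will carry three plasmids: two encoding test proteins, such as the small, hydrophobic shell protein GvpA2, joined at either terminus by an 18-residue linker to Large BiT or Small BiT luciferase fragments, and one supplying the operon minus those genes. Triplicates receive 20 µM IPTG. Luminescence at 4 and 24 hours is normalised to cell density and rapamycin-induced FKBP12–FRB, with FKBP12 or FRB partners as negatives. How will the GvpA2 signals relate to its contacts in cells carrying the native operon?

The obvious reading is that signals above the FKBP12 or FRB negatives identify GvpA2's normal assembly partners. That requires tagged GvpA2 to build a shell, because the untagged gene has been removed. GvpA2 subunits pack tightly into ribs, and a tag on every copy is likely to prevent this, even with a linker. Large BiT is roughly twice GvpA2's size. Unassembled, hydrophobic GvpA2 can aggregate and give signals that soluble negatives will not control for, while shell-dependent contacts disappear. Some early chaperone contacts may survive. The signals will therefore probably describe stalled assembly. To map native contacts, express a little tagged GvpA2 alongside untagged protein and confirm vesicle formation by electron microscopy.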